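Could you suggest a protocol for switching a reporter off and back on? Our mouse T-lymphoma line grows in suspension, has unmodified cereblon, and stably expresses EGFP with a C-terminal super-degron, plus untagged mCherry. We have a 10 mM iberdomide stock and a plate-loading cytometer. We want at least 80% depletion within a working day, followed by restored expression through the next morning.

You are asking one treatment to do two jobs: act strongly, and then stop. Once a drug's effect nears its ceiling, adding more barely helps the first job and can spoil the second, perhaps because enough stays in the cells to keep working.

Mouse cereblon recruits substrates poorly, so you might be tempted to use 1 μM and trust the wash. After anything from 100 nM to 1 μM, though, tagged EGFP rises at 3 h and sinks again by 6 h. An early check would tell you that expression was restored just before you lost it. A second wash at 2 h reportedly makes no difference, and harder washing is untested.

Start with 10 nM for 6 h. Even with your cereblon, that gives a half-life of 20–40 minutes and leaves about 15%, which meets your target. Expect around 70% of baseline 3 h after washout and much the same next day.

For your first run, include 1, 3 and 30 nM too, and rinse every dose into drug-free medium. Wash vehicle wells identically, and leave some wells in drug. Read EGFP relative to mCherry before treatment and at 0, 3, 6 and 24 h after washout. Keep the lowest dose that removes 80% and whose later values stay near or above the 3 h value.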